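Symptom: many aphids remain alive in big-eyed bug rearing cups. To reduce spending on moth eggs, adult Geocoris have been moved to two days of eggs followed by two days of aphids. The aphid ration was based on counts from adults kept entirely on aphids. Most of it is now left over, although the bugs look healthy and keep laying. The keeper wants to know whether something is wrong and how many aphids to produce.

Likely cause: the ration was measured on undernourished bugs. Adults that regularly fill up on a rich food appear to live on reserves through a short gap, so they can pass up inferior prey even when the cup holds nothing else. Assuming that full appetite returns overnight can overstate consumption two- to threefold.

Work through these checks.

1. Compare egg laying on each food alone. If moth eggs support several times the fecundity that aphids do, expect a steep drop in aphid feeding.

2. Take B, the number eaten in two days on aphids alone, and multiply by r, the share of that feeding which persists. Begin with 0.3 for this rotation, or 0.1 if the foods share a cup. If B were 20, you would expect six eaten per aphid period. Supply a surplus, and size the aphid culture for everything supplied.

3. Multiply r by the fraction of time aphids are present. Here, 0.3 × 0.5 puts total intake near 15% of that on aphids alone.

4. Set up cups with eggs only, aphids only, no prey, eggs alternating with aphids, and eggs alternating with no prey. Begin half of each rotation on eggs. If both rotations give similar survival and laying, the aphids contribute little and may not be worth growing.

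5. Follow the cups through several cycles, offering the same number of aphids wherever they are given. Count live aphids at each change, note dead bugs, and subtract losses seen in cups without predators. Divide corrected consumption per aphid period by B to obtain your own r.

The starting ratios rest on limited evidence from Orius, so the last step matters for Geocoris. Expect a smaller drop if gaps are longer, the foods are similar in quality, the aphids are preferred, or the bugs have few reserves.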